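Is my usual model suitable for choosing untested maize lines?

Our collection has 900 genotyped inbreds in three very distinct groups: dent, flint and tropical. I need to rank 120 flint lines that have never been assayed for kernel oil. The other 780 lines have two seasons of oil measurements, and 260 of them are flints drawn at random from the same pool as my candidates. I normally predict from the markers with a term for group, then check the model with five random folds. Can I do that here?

Most people would start with genomic BLUP, a fixed group effect and random cross-validation, and for your lines that is a sound choice.

That routine causes trouble when the population being ranked contributes no phenotypes to training. A group factor then discards between-group information that may be needed to estimate allele effects, and fixed principal component slopes can extrapolate badly. Random folds conceal the damage because they keep every group in training. In that situation you would default to an intercept only and compare models by withholding whole groups.

You, however, have 260 measured flints from the same pool as your candidates. The model learns about flint variation directly, and a randomly hidden flint is a fair stand-in for an unassayed one. Go ahead as follows.

1. Adjust oil values for season and field design, keeping genetic differences among groups intact.
2. Build the genomic relationship matrix G from all 900 lines.
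3. Fit y = μ + group + u + e, with Var(u) = Gσ², estimating the variances by restricted maximum likelihood.
4. Split the 780 measured lines into five random folds, and predict each fold after refitting on the other four.
5. Correlate the held-out predictions with oil values among the flints alone. A pooled correlation would give credit for separating dent from flint, which does not help your selection.
6. If that accuracy is useful, refit on all measured lines and sort the 120 candidates by predicted u. They share one group effect, so adding it leaves their order unchanged.

Expect much the same accuracy with or without the group term. Reports on structure adjustment do not all agree, so confirm this by rerunning the same folds without it. Revisit the model if you later need to rank a group with no oil records.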